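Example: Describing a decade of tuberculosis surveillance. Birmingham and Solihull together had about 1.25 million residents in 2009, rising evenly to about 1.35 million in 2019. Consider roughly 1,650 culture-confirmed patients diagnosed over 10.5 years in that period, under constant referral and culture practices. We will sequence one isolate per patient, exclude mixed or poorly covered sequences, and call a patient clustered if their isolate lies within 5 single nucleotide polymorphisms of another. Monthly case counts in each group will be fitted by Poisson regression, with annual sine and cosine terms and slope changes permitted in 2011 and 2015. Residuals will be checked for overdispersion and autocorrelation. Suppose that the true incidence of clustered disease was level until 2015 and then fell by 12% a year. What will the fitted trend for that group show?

Poisson regression fits straight lines to the logarithm of the expected count, so a steady percentage fall becomes a constant negative slope, while the sine and cosine terms absorb seasonality. The permitted bend in 2015 matches the true change.

Because we model counts, population growth enters the slope. However, 8% growth over a decade is only about 0.8% a year, turning level incidence into a barely rising count and a 12% fall into roughly 11%. Clustering also requires a sampled partner, so some patients near either end of the study will be misclassified as unique. This mainly affects small clusters, and can add an early rise and steepen the final fall somewhat, without erasing the downturn.

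The fitted trend will therefore be broadly level until 2015 and then decline clearly, at something near 11 to 12% a year or a little faster. If about a third of patients are clustered, sampling uncertainty will be roughly five to seven percentage points either way, far larger than the population effect.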